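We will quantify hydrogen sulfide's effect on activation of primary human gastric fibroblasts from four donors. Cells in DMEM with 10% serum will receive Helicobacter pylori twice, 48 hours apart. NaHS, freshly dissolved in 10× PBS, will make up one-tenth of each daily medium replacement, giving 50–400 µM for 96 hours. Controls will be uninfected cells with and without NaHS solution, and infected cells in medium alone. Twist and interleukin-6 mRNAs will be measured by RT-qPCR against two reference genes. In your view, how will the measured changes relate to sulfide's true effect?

Could added salt be mistaken for sulfide? NaHS itself contributes at most 0.4 mM sodium and about 0.8 mOsm/L, which is negligible. Its solvent is another matter. Making 10× PBS one-tenth of the medium adds roughly 140 mM sodium chloride, raising osmolarity from about 320 to nearly 600 mOsm/L. It also adds around 10 mM phosphate, which may precipitate calcium.

Four days of such hypertonicity will severely stress primary fibroblasts, probably arresting growth and killing some. It activates p38 and NFAT5, can induce interleukin-6, and may shift Twist and the reference genes. Every NaHS culture receives this load, while the infected comparator does not. The uninfected pair has the same mismatch, so it cannot separate solvent from sulfide. Comparisons among doses do share the solvent, but describe only badly stressed cells.

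Use a concentrated stock in water or 1× PBS, diluted at least a hundredfold, with matched vehicle in infected and uninfected controls. As designed, the measured changes will combine sulfide's effect with a probably larger osmotic effect that could mimic, mask or reverse it.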